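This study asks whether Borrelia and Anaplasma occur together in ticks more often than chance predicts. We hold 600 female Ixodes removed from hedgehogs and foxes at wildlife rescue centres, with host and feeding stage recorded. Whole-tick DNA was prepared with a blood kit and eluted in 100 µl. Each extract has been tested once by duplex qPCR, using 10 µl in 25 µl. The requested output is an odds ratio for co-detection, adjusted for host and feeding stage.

The usual analysis would cross-tabulate the existing calls, but it assumes that every negative reaction could have amplified. Extracts of host-collected ticks, including flat ones, can suppress a target completely while other extracts give normal Cq values. Losing both targets creates false double negatives, which can manufacture an association. Losing one turns co-infections into single infections. Neither excluding engorged ticks nor adjusting for feeding stage repairs this. Findings differ among laboratories, so we will first check our own extracts.

**Validation.** We will select 50 negative extracts spanning both hosts and all feeding stages. Unfed ticks will not serve as substitutes. Both targets will be spiked into the master mix at 10,000 copies each per reaction. Every extract will be run at 2, 5 and 10 µl per 25 µl, beside a spike-only control.

**Acceptance.** The primary measure will be the number of complete failures for each target at each volume, with Cq as a secondary check. We plan to use 2 µl, provided neither target ever fails, and will otherwise go lower. Zero failures among 50 extracts gives an upper 95% limit of about 3/50, or 6%.

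**Retesting.** Every extract negative for either target at a volume above the validated one will be repeated in duplicate at the validated volume. This includes single positives, because one amplifying target does not clear the other. Spike failure rates will not be used as correction factors, since negatives are enriched for inhibition.

**Sensitivity.** We will report the best-case detection probability, 1 − exp(−Nv/V), where N is copies in the eluate, V is eluate volume and v is total volume tested. Duplicate 2 µl wells give 98% at 100 copies per 100 µl. We will add replicates if lighter infections prove important.

**Estimation.** A valid positive from either round will count as positive. Only then will we fit a logistic regression of Anaplasma status on Borrelia status, host and feeding stage, and report the odds ratio with its 95% interval.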